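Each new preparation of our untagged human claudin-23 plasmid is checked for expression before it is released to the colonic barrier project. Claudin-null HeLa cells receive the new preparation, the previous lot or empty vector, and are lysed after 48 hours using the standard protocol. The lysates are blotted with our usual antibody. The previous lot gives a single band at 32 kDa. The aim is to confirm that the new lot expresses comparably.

1. Check which cells supplied the lysate. Endogenous claudin-23 in colonic epithelium can run far above its monomer and needs identification by knockdown. These samples are all transfected claudin-null HeLa cells, so the previous lot is a valid position reference.
2. Run the usual gel and read the 32 kDa band. No knockdown is needed, because the empty vector lane establishes specificity.
3. Divide each band's intensity by its lane's total protein to correct for loading. Release the new lot if its signal is comparable to the old one and the empty vector lane is blank there.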